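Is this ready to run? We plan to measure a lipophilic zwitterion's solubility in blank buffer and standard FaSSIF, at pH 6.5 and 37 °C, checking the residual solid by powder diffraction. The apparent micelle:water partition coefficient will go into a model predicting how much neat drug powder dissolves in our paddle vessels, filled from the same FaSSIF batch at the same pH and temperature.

A change of crystal form would be most people's worry, but your diffraction check will reveal one. The other thing to examine is the transfer of a fitted constant from one setting to another. That goes wrong when the destination contains ingredients that affect the constant and were missing during measurement. It can happen when standard FaSSIF represents the intestine: fatty acid can roughly halve a lipophilic zwitterion's fasted solubility, so omitting it can inflate predicted fasted exposure and hide part of the food effect.

Your destination, however, is a vessel of the very same medium, and neat powder brings no lipid with it. The micelles you measure are the micelles you model, so there is no difference in composition to correct for. Go ahead with standard FaSSIF and fit the coefficient as planned.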